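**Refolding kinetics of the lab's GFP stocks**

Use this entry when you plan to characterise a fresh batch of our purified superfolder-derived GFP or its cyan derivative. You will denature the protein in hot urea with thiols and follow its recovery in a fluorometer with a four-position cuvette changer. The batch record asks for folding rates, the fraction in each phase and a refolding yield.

After this treatment, a superfolder-derived GFP and its colour variants show a slow phase worth about 10–20% of recovered fluorescence. Its rate matches maturation, the reactions that make the chromophore fluoresce, so entering every fitted phase as folding would probably misidentify it.

1. **Prepare two aliquots of each protein.** Use pH 8.0 buffer with 8 M urea, 1 mM dithiothreitol and 0.2 mM ethanedithiol. The main aliquot takes 50 µM protein. The reference takes 5 µM protein and 5 mM dithionite, which reduces the chromophore so that recovery follows oxidation, the slowest maturation step. Every variant needs its own reference because maturation rates differ by roughly tenfold.

2. **Heat both at 95 °C for 10 minutes.** This unfolds the protein and gives the pair the same thermal history.

3. **Dilute each 100-fold into aerated buffer at 25 °C.** Dilution permits folding, and the dissolved oxygen permits oxidation.

4. **Fill the other two positions with buffer and undenatured protein.** These let you correct for background and bleaching.

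5. **Read every 25 seconds for two hours.** Keep going if fluorescence is still increasing, since a truncated tail defines its rate poorly.

6. **Fit with all rates free.** Use F = A[1 − exp(−kt)] for the reference, where A is amplitude and k is rate. Try sums of two and three such terms for the main sample and keep the simplest that fits adequately. Fixing a rate would prejudge the next step.

7. **Compare the main sample's slowest rate with the reference.** This is the step that decides the assignment. If they differ, check for aggregation and drift, then analyse as folding. If maturation coincides with a folding phase, as is possible near 0.1 min⁻¹, enter that phase as unassigned, because the fit cannot divide it.

8. **Enter a distinct, matching phase on its own line as probable maturation.** For three terms, begin with the two faster amplitudes and calculate folding fractions as A1/(A1 + A2) and A2/(A1 + A2). To keep batches comparable, write beside the yield whether it includes the slow phase.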